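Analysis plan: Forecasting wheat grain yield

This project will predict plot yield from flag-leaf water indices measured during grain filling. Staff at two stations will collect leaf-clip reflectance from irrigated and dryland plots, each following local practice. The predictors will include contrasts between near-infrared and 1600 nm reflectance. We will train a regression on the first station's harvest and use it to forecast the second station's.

If the stations scan opposite faces, forecasts could shift spuriously. Higher near-infrared and lower 1600 nm reflectance make the lower face appear wetter, probably through structure or composition, since the strong water bands indicate otherwise.

Both stations will therefore record both faces of each leaf. We will test every predictor for face and face-by-irrigation effects, with leaves nested within plots. Affected indices will be trained and applied on the same face. PROSPECT-inverted water thickness is expected to transfer between faces, but support is narrow, so it will undergo the same test.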